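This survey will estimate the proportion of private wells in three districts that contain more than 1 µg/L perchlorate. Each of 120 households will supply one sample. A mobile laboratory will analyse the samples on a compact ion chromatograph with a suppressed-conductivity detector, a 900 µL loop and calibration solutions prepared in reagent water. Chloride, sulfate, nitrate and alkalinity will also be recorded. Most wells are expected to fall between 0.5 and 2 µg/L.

Wells will not be classified from raw readings. Common anions produce a tail beneath perchlorate that can depress results near the threshold by 30–50%. Counting uncorrected values could therefore understate prevalence and make mineral-rich districts look cleaner, even with excellent duplicates. Because the effect is not consistent across laboratories, we will first measure it on this instrument.

1. We will group wells by anion composition and prepare a perchlorate-free match for each group.
2. Each match will be spiked at 1 and 4 µg/L and run at 500, 700 and 900 µL, since losses increase with volume and at lower concentrations.
3. Recovery will equal spike area divided by the area of an equal reagent-water standard. We will select a volume giving adequate sensitivity and 85–115% recovery at the threshold.
4. Where no volume qualifies, readings will be divided by the recovery for the corresponding group, volume and level.
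5. Corrected values above 1 µg/L will count as probable exceedances. These and other borderline samples will undergo mass spectrometry before prevalence is finalised.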